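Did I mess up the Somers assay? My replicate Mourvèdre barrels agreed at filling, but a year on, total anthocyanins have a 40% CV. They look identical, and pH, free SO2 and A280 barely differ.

Probably not. After a year in new oak, a 30 to 50% CV in Somers anthocyanins can be normal, even among matched barrels with nearly identical color and A280.

The calculation magnifies modest barrel differences once much of the pigment has polymerized. Total anthocyanins in mg/L are 20 times the result of subtracting 5/3 of the bisulfite A520 from the acid A520. Corrected readings of 10 and 3 give 100 mg/L, while 9 and 3.6 give only 60. Uneven oxygen entry may contribute too.

To separate wine from method, I would do this:

1. Centrifuge samples from the highest and lowest barrels and run each in triplicate. A gap well beyond the replicate scatter points to the barrels, and more replicates will not shrink it.
2. Read all the 1 M HCl dilutions at the same interval, between three and four hours, and check your dilution and path length corrections. If your steady A280 came from these tubes, pipetting is probably fine.
3. Use fresh metabisulfite and confirm that doubling it removes no more color, since incomplete bleaching lowers the result.
4. Compare bisulfite A520 as a fraction of acid A520. A higher fraction in the low barrels fits more advanced conversion to stable pigments.

If the gap holds, check the low barrels for loose bungs, ullage and Brettanomyces, though they may well be sound. At your CV, a mean within ±15% takes about 30 barrels, so first run the same samples by pH-differential assay or HPLC to see whether they scatter less. Report polymeric pigment alongside anthocyanins, since it is steadier and carries much of the color by now.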